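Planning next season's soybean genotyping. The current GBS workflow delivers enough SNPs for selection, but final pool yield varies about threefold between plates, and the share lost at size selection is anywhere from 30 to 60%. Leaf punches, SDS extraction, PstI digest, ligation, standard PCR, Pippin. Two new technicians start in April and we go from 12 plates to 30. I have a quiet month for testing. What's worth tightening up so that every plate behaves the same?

I'd concentrate on DNA input and on finding out what the Pippin is discarding. Uneven input is the usual source of variable yield, while variable losses suggest changing amounts of short products or oversized fragments.

1. Start by comparing pre-Pippin traces from good and poor plates. A sharp peak around 120 to 130 bp suggests adapter dimer, while excess large material suggests incomplete digestion or overcycling. Include no-template and no-adapter controls, since a peak in only the latter points to primers amplifying soybean DNA directly.

2. Fix leaf age, punch number and grinding time. Quantify with a fluorescent dye and normalize to 100 to 200 ng per digest. Test digestion on a few samples, and add a bead cleanup if it helps, since residual SDS and salt inhibit enzymes.

3. Titrate adapters at a quarter, half and all of your current amount. Choose the lowest that maintains yield, then freeze single-use plates for the season. Aliquot the ligase buffer too, because its ATP deteriorates with repeated thawing.

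4. Clean the pooled ligation and use a fixed mass in a hot-start PCR. Compare 12, 14, 16 and 18 cycles and take the fewest that give enough library. Raise the annealing temperature if the no-adapter control amplifies.

5. Bead clean at a fixed ratio, around 0.9x, and load equal masses on the Pippin with one cassette type and window. Combine plates by molarity afterward, ideally using qPCR.

Spend the first week diagnosing, the second on titrations and the third running the same DNA plate on three separate days. Yields within about 1.5-fold would be a sensible target. If those agree but fresh extractions vary, consider a magnetic bead extraction kit. In the last week, sequence old and new preparations to confirm that your selection markers survive the changes.

Keep that DNA as a training plate for both technicians, and give every production plate a reference line and a blank in a unique position to expose swaps.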